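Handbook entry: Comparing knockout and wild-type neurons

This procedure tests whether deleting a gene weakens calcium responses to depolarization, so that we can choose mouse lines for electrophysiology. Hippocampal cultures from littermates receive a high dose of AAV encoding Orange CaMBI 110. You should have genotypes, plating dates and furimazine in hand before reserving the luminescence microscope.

1. Reserve day 4 after transduction for both genotypes. By day 5, overexpressed sensor can form extensive puncta, leaving fluorescent but barely luminescent, unresponsive cells that mimic a phenotype.
2. Stagger transductions for backups, because leftover dishes keep aggregating.
3. Inspect fluorescence daily from day 3, since this timing has limited support.
4. Look before postponing a dim session. Faint, diffuse cells may improve overnight, whereas punctate cultures need replacing and earlier imaging.
5. Exclude punctate cells before seeing responses, and report fractions by genotype, because unequal aggregation biases the comparison.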